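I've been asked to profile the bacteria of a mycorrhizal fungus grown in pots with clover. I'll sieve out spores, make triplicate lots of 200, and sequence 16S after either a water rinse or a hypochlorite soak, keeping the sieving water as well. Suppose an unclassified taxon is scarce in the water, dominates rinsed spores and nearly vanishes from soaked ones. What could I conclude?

I'd be using susceptibility as a stand-in for position. The two match only so long as the agent stops at the barrier and the organism keeps to one side. A leaky barrier, or a life spent partly on each side, could make an inhabitant look like a hitchhiker.

My barrier is the spore wall, and I don't know how completely it excludes hypochlorite. If I wrote "surface contaminant", I might be discarding a fungal endosymbiont. Triplicates wouldn't save me, since all three would share the bias.

There is a precedent in microalgae, though a slender one: a bacterium that lives inside the cells can make up about a third of reads after rinsing and under 5% after bleaching. It might suffer DNA damage in place, or have a populous extracellular phase. Spores could behave differently, and a real surface dweller would vanish too, so I can't argue for an internal home either.

The contrast with the water would support "closely associated". I'll write that, add "location unresolved", and give both spore percentages. Next I'll build a tree to see whether its relatives are obligately intracellular. Any statement about where it lives will wait for confocal imaging of many spores, using a taxon-specific fluorescent probe and an antisense control.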